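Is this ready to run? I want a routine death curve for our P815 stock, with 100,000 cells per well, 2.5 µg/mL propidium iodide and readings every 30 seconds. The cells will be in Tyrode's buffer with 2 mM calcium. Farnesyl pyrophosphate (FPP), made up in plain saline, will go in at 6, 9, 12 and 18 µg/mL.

Look at the moment when stock meets buffer. A compound that dissolves well in its own tube can fall out of solution among new ions, even ones that it needs in order to act.

FPP needs calcium to kill, yet can precipitate with it, which probably cuts the available dose. Your whole range lies below the 30–60 µg/mL needed in Tyrode's, so normal cells are likely to look unresponsive.

Change the setup so that calcium goes in last, which in saline brings the threshold to about 9–12 µg/mL. Wash twice in calcium-free PBS and plate in 0.9% NaCl with your dye. Take a baseline, add FPP, and leave it for 10 minutes, during which fluorescence should stay flat. Then mix in CaCl₂ to 2 mM and read for an hour.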